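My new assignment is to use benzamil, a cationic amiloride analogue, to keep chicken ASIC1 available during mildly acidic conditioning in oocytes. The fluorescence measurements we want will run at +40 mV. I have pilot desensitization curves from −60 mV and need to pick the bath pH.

Any protection in those pilot curves may be gone at +40 mV. Depolarization weakens amiloride's block of ASIC3 and removes most of its desensitization shift, although decay stays slowed. I don't know whether this drug and channel behave alike, so I'll record control and drug curves at both potentials in identical solutions, sampling every 0.05–0.1 pH units near the midpoints. I'll assess block and decay separately. Even an extracellular mutant lacking the shift wouldn't settle this, since its gating could simply be broken. The +40 mV curve will decide my bath pH.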